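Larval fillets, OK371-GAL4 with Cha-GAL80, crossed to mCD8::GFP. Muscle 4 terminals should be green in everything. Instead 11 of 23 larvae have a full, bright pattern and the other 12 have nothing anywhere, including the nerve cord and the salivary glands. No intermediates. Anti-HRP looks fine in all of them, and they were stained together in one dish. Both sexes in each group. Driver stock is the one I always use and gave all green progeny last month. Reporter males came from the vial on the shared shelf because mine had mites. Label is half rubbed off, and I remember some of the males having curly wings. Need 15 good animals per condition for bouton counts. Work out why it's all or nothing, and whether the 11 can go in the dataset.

Your reporter males were almost certainly UAS-mCD8::GFP over CyO. Half their offspring inherit the balancer instead of GFP, and Curly is invisible in larvae. That fits 11 of 23 in both sexes, with even the salivary glands dark.

The 11 can go in, provided the vial really is your usual reporter. Ask its owner, since a different insertion or extra transgene could affect counts. If nobody knows, repeat with a verified stock. To confirm the balancer, let siblings eclose: curly adults should lack GFP.

For the remaining four and some spares, pick green larvae under a fluorescence dissecting scope before filleting. In new crosses, use straight-winged males, which should be homozygous, or collect twice as many larvae. Keep the reporter source the same across conditions, and count boutons on anti-HRP.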